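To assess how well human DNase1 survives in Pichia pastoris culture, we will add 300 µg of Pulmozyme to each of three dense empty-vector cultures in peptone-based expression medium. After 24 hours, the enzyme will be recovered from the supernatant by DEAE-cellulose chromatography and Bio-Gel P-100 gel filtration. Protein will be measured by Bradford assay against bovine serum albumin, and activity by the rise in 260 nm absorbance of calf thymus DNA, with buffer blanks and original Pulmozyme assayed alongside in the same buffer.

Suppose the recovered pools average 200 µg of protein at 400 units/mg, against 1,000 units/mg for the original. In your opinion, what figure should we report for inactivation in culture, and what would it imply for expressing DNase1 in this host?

Specific activity is enzyme activity divided by protein mass, so it measures damage only if the protein being weighed is all DNase1. Bradford responds to proteins generally. A dense Pichia culture releases host proteins through secretion and lysis, and peptone medium adds peptides and coloured material. Small peptides react weakly and should mostly be removed by gel filtration, but acidic host proteins of similar size can follow DNase1 through both DEAE and P-100. With only 300 µg of enzyme added, a little carryover matters greatly.

Here, 300 µg at 1,000 units/mg supplied 300 units, and 200 µg at 400 units/mg returned 80 units. That could be 200 µg of DNase1 that has lost 60% of its activity. It could equally be 80 µg of fully active enzyme plus 120 µg of other material, with the remaining enzyme lost during purification. Such a yield is quite plausible over two columns. Buffer blanks and the Pulmozyme standard cannot distinguish these cases, because neither contains culture material, and all three replicates would share the bias.

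You should therefore report no figure for inactivation yet. The supported result is about 27% recovery of activity, with a pool specific activity 40% of the original. Neither the 60% drop nor the 73% loss can be assigned to damage in culture.

To obtain that figure, assay unfractionated supernatant immediately after spiking and at 24 hours, correcting for volume and for unspiked culture background. Also purify an unspiked culture and one spiked just before harvest. If the last-minute spike also gives about 400 units/mg, the 24-hour incubation is not responsible. SDS-PAGE and a quantitative DNase1 immunoblot would show purity and any cleavage.

For now, these numbers give no grounds for rejecting Pichia as a host or for switching to a protease-deficient strain.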